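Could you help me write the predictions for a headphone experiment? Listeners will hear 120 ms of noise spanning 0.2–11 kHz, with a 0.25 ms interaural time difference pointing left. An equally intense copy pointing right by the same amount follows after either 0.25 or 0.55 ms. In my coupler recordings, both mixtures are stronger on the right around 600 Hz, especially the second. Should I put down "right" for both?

Predict right at 0.25 ms but left at 0.55 ms. With delay D and interaural difference T, plot the left gain, 2|cos(πf(D+T))|, and right gain, 2|cos(πf(D−T))|, over all frequencies f. When D equals T, the right ear is never weaker, so the lag wins. At 0.55 ms, the level advantage alternates between ears and gives little net pull, however large it is at 600 Hz. The overlap itself then favors the lead despite neutral long-term phase, plausibly because listeners emphasize timing while each band's envelope rises. Pilot both delays, since they bracket the reversal.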